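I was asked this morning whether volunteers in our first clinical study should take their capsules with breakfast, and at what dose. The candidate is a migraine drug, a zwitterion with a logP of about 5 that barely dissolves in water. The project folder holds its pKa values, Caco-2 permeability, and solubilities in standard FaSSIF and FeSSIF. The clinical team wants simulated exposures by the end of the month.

My advice will rest on micelle:water partition coefficients, and these media lack fatty acids. Oleic acid can halve such a compound's fasted solubility and shift fed solubility either way with pH. I could therefore overpredict fasted exposure and undervalue breakfast. The evidence is narrow, so I need our own measurements.

I'll request both media with and without oleic acid plus cholesterol, fasted at pH 6.5 and fed at 5, 6.5 and 7. Then I'll fit the standard and supplemented pairs separately and report doses from both, favouring the supplemented fit until fasted clinical data arrive.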